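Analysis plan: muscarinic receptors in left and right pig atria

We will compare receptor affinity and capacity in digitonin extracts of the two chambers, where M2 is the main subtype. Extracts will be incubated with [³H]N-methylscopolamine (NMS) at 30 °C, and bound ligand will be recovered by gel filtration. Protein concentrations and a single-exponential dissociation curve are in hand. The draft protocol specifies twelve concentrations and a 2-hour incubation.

The incubation time will remain provisional until we have observed a lasting plateau. With digitonin-solubilized M2 from Sf9 cells at 30 °C, NMS binding peaks near 20 minutes, falls, and holds steady from 9 to 21 hours. Sites apparently shift slowly to lower affinity, which single-exponential dissociation does not exclude. If our extracts behave similarly, a 2-hour reading will inflate affinity, capacity, or both. Because that behavior may not carry over, we will test each extract.

1. We will measure specific binding below, near, and above the expected Kd, frequently during the first hour and then at 3, 6, 9, 15, and 21 hours. Early flattening will not end sampling, since it may be a peak.

2. If binding overshoots, we will fit B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t), where P is the freely fitted plateau and A is the amplitude of the decline. The fractional overestimate after the peak will be estimated as (A/P)·exp(−k_slow·t).

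3. We will treat a stable, nonzero endpoint as favoring redistribution and continuing loss as suggesting inactivation. Both may occur, since atrial extracts can lose about a fifth of their binding over 30 hours at this temperature.

4. We will select a time inside the observed plateau at every concentration in both extracts. If none exists, we will not report the estimates as equilibrium constants.

5. We will measure separate saturation curves at that time and confirm that the time-course endpoints lie on them. Loss of a fragile subpopulation could also leave a plateau, so doubtful cases will receive saturating NMS late. Recovery of the lost binding would indicate surviving sites.

We will then compare Kd and capacity between chambers, reporting capacity as NMS sites because other radioligands may label a different number. Any extension to allosteric modulators will require new time courses.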